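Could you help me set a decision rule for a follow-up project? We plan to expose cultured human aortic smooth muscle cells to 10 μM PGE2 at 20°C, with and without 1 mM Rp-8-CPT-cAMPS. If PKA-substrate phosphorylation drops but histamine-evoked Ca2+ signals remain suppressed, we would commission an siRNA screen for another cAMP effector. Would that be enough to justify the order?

No, because you should expect that outcome even though PGE2 acts substantially through PKA here. This antagonist trims PGE2-evoked phosphorylation and eliminates 8-Br-cAMP-evoked phosphorylation while leaving the greatest attainable Ca2+ suppression untouched. Your rule would launch a screen for a response that PKA could account for.

Start by replacing the single dose with a full PGE2 titration in both groups. Fit each plateau and pIC50, the negative log of the molar concentration giving half the effect. Calculate the fold shift as 10^(control pIC50 − antagonist pIC50). Expect matching plateaus and about a threefold move to the right, and record the weaker bands as a separate finding.

Then test PKA dependence with the virally expressed inhibitor peptide PKI, using its inactive mutant as the control. Check delivery by blotting for phospho-VASP, which should roughly halve at 100 nM PGE2. PKI does lower maximal suppression in these cells.

Hold the screen order, and spend the first part of the budget on the titrations and PKI.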